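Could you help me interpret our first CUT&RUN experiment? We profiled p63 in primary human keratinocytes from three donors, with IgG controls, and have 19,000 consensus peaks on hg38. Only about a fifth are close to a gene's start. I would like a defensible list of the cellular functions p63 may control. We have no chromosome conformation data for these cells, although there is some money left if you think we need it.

You can probably save the money, since pooled public loops generally serve enrichment about as well as cell-matched ones. Proximity alone will miss targets that lie beyond another gene, while accepting only documented links will throw away much of your signal. Plan on using links where they exist and proximity for everything else.

First, with all resources on hg38, allocate peaks within 5 kb of a transcription start site to the closest gene.

Second, combine DNase hypersensitive sites and CAGE-defined enhancers from many cell types and trim off those promoter windows. Chromatin-state tracks add little. Leave the enhancers at their native widths, because enlarging them to 1 kb usually costs accuracy and seldom adds any.

Third, attach every target supported by a direct ChIA-PET contact, a CAGE expression correlation or a DNase signal correlation. One enhancer may have several. Simply sharing a CTCF loop is rarely informative.

Fourth, and most important, allocate all remaining distal peaks to the closest start site. Link catalogs have large gaps, and without this step you should not expect to beat proximity alone. Verify that all 19,000 peaks have a gene.

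Fifth, run Poly-Enrich with this map, so that each gene's assigned sequence length is accounted for, and use FDR < 0.05.

Finally, validate with p63 and public peak sets for other factors. Each factor's GO biological process annotations with 15–2,000 genes are its positives. Sample the same number of size-matched negative terms, avoiding close relatives, and calculate F1 = 2TP/(2TP + FP + FN), where TP and FN are recovered and missed positives and FP is enriched negatives. Average ten samplings, compare with a nearest-gene baseline on the same peaks by paired Wilcoxon test, and confirm on factors you set aside.

Annotations only approximate regulation, and the overall gain may be small with promoters included. Before editing any particular enhancer, seek stricter keratinocyte evidence for its target.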